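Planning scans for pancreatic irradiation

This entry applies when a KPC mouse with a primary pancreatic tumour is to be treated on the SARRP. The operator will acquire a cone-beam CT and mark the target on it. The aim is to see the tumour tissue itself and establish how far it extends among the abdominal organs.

1. Give intravenous Fenestra LC the day before the scan, using the supplier's dose to begin with. This liver agent also accumulates in these tumours, which otherwise blend into nearby organs even with added projections.
2. Wait about 24 hours. The delay is essential, because a one-hour image shows vessels but no clear tumour outline.
3. Acquire 1440 projections at 60 kV and 0.8 mA. These settings are workable for planning and deliver about 6 cGy.
4. Identify the patchy mass by its form and location. Brightness alone is insufficient, as the liver and spleen enhance too.
5. Review the remaining contrast before giving any repeat injection. The tumour can stay detectable for six days or more, by then mostly at its rim.
6. Draw around the complete mass on every slice. Some tumour enhances weakly, so thresholding could leave it untreated. Save the contour containing both dim and bright regions as the target.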